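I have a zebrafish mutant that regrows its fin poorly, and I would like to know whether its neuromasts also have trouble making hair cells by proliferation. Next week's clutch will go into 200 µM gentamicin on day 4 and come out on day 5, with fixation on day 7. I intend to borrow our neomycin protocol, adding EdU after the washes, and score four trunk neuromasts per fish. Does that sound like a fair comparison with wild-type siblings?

Give 500 µM EdU along with the gentamicin from day 4 to day 5, then use plain medium until day 7. Your neomycin protocol works because a brief treatment ends long before proliferation peaks, at roughly 12 to 21 hours. With a whole day in drug, that peak probably passes before the washes. Wild types could regenerate well yet show no more label than uninjured fish, concealing any mutant defect. This rests on limited observation and known kinetics, so add a dish labeled after washing if you want to verify it.

Include EdU-only controls for both genotypes, and fix some of every group on day 5. On day 7, stain for otoferlin, EdU and nuclei, then average double-positive counts across each fish's four neuromasts. Make sure injury increases wild-type labeling before interpreting the mutant. Report starting hair cell numbers and the gain over each group's day 5 mean.

If mutants fall short, compare one-day and two-day chases and stain for cleaved caspase-3, since their new cells might be forming and then dying.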